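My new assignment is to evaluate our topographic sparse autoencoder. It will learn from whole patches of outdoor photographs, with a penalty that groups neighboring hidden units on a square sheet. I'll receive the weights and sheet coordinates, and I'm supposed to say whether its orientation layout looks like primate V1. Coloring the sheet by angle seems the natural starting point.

The sheet alone won't tell me. In standard topographic ICA, grid domains disappear when units are placed at their receptive-field centers. Absent global retinotopy is the main suspect, though scatter and sparse sampling may be sufficient. For our autoencoder, the effect is something to check. I also can't discard it merely for scrambling, since it remains uncertain whether V1 would keep its domains. Before writing "V1-like," I'll fit Gabors and draw each unit at its fitted center, unsmoothed and colored by orientation, beside the sheet.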